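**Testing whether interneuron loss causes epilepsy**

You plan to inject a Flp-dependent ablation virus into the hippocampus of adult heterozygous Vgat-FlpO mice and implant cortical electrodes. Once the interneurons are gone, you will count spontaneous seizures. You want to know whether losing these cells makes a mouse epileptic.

In affected colonies, about half of carriers seize after this surgery without any ablation, so recording only afterward can blame cell loss for existing epilepsy.

Trigger ablation separately from surgery. Allow two weeks of recovery, then collect a week of continuous baseline video-EEG. Record through treatment and four more weeks, alongside identically operated, unablated carrier littermates. This schedule, though never compared with others, exposes existing seizures.

If all baselines are quiet and only ablated mice develop lasting seizures, report new epilepsy. If mice already seized, compare the groups' weekly changes and claim worsening at most.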